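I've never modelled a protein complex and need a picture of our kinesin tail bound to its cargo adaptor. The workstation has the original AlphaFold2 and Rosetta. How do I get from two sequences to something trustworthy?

I'd use AlphaFold-Multimer, which was trained on complexes, and keep Rosetta for final refinement. The easiest route is the free ColabFold notebook, or LocalColabFold if your sequences must stay private. Your original AlphaFold2 can manage if you join the chains with a flexible linker of 30 to 50 residues, but it succeeds less often. On that route, remove the linker, relax each model and check its interface energy with Rosetta's InterfaceAnalyzer, which can expose wrong poses better than confidence scores do. This may not hold for your assembly, so try it on a similar solved complex first.

Trim the kinesin to its tail plus some adjoining coiled coil. Most kinesins are dimers, so in ColabFold enter two copies and the adaptor, separated by colons. Include the light chains if your kinesin binds cargo through them. Run all five models with five seeds and up to 20 recycles.

Look for the same interface across runs, interface pLDDT (local confidence) above 70, and low predicted aligned error between the contacting regions. An ipTM (interface confidence) above 0.8 is strong and below 0.6 is doubtful, although disordered tails drag it down. If results are weak, try overlapping tail fragments of 50 to 100 residues, or AlphaFold Server.

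Relax the best model in Rosetta with coordinate constraints, keeping the original because refinement can overwrite the confidence values. Draw it in ChimeraX, hide the uncertain regions and label it as a prediction. It becomes trustworthy when interface mutations disrupt binding and control mutations elsewhere don't.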